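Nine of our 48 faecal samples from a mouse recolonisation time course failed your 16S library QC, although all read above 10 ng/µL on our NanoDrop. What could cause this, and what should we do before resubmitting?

The likeliest cause is too little bacterial DNA, especially if the nine come from just after depletion or early recolonisation. NanoDrop also counts host DNA, dietary DNA and RNA, so 10 ng/µL doesn't guarantee enough 16S template.

Please check the failures against your time points and extraction batches, then measure them by Qubit and run 16S qPCR neat and at 1:10, alongside two passing samples and a blank.

1. Low bacterial load gives a late Cq that rises about 3.3 cycles on dilution. Re-extract from two or three pellets with bead beating and elute in 30 to 50 µL.
2. Inhibition makes the dilution amplify earlier than expected, often with a low A260/230. Use a bead cleanup or inhibitor removal column, or submit the dilution if it amplifies well.
3. Poor extraction or degradation is likelier if low Qubit readings cluster in one batch. Re-extract from frozen stool.

If all nine amplify normally, the library preparation may have failed and should be repeated.

When resubmitting, aim for about 20 µL at 5 ng/µL or more by Qubit, and include your extraction blank and qPCR results. Flag any depleted samples so we can consider extra input or cycles. Those indistinguishable from the blank are best reported as below detection, which is itself a useful result in a recolonisation study.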